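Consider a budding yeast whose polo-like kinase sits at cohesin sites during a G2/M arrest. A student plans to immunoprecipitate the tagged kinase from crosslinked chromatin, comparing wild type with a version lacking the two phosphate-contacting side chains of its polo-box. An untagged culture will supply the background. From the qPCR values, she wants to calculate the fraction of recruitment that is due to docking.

Write the wild-type signal as W = B + D + N, where B is background, D is docked kinase and N is kinase recruited in other ways. A mutant that preserves a fraction r of docking, and changes nothing else, gives M = B + rD + N. The fractional loss is therefore

(W − M)/(W − B) = (1 − r) × D/(D + N).

This equals the docking share only when r is near zero. Her mutant, Cdc5-H641A/K643M, fails that requirement. It retains approximately 50–70% of the signal although N is close to zero, so she would credit docking with half or less of the recruitment.

W517F/V518A/L530A, assayed after repressing a wild-type copy needed for growth, brings M close to B. If its strength came partly from misfolding, however, N could fall too, and equal soluble protein levels would not reveal that.

The calculation thus needs a second way to remove D that spares the kinase. Scc1-S183A/S194A/S195A/S219A/S220A provides it, once its own chromosome binding is verified. She should calculate the fraction from the triple mutant and confirm it with this cohesin mutant.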